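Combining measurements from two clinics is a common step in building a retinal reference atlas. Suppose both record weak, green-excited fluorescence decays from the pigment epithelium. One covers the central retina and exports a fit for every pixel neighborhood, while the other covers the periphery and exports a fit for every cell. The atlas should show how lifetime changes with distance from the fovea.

Standardize the analysis before merging. Whole-cell fits tend to yield longer lifetimes in dim retina, possibly because pooled photons capture the slow tail, so these exports could create a false gradient. At both clinics, sum raw histograms within cells and fit two exponentials by maximum likelihood, requiring 300 photons. Experience differs among laboratories, and the offset can depend on counts and estimator, so each clinic should measure it by applying both analyses to the same recordings. Describe individual cells with phasor coordinates, reserving the poorly repeatable fit components for image averages.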